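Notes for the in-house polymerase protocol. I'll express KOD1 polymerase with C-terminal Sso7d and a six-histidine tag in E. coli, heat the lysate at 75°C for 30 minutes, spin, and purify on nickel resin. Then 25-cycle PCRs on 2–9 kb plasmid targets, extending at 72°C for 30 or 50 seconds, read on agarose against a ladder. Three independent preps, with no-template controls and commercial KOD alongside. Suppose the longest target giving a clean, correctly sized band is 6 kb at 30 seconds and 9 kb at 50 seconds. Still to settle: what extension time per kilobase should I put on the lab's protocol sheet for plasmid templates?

The two observations correspond to 5.0 seconds per kilobase at 6 kb and about 5.6 at 9 kb. They agree well and are plausible for a fast polymerase such as KOD carrying a processivity domain. Since 9 kb was the longest target tested, the second figure shows a sufficient time and may not be the minimum.

Some synthesis also occurs during annealing and ramping, so these figures can overstate the enzyme's true speed. That matters little for a protocol using the same cycling conditions. Even if those stages contributed the equivalent of ten extra seconds, the requirement would be only about 7 seconds per kilobase.

The longest successful target may also sit near the edge of reliable performance, so a weaker preparation or harder sequence could need longer. A margin approaching twofold should cover ordinary variation among plasmid targets.

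The sheet can reasonably specify 10 seconds per kilobase at 72°C for plasmid targets up to 9 kb, noting that 5–6 seconds per kilobase worked in validation. It should state the buffer, enzyme amount, template input and 25-cycle programme used.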